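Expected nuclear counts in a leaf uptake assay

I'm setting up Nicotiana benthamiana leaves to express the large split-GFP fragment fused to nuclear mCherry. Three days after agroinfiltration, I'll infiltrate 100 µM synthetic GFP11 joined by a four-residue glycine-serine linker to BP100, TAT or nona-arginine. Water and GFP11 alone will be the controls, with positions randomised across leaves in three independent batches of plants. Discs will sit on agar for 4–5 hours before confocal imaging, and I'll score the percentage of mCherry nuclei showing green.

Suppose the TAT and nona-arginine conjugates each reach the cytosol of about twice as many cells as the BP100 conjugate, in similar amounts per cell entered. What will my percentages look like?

Let's follow the peptide from the syringe to a green nucleus. Some sticks to the negatively charged wall, some is cut by apoplastic proteases, and some stays in endosomes. Those fractions remain dark because they never meet the large fragment, and our supposition already counts only what reaches the cytosol.

From there, each conjugate is small enough to pass through nuclear pores, bind the large fragment and mature into fluorescent GFP. Could the carriers change that yield? TAT and nona-arginine can bind nucleic acids, while BP100 favours membranes, and any of them may be degraded. To erase a twofold difference, though, those losses would have to hide about half the TAT or nona-arginine cells while sparing the BP100 cells. With the same tag and flexible linker, similar amounts per cell, essentially irreversible complementation and 4–5 hours for maturation, modest brightness differences are likelier. Scoring nuclei as positive or negative is fairly tolerant of those.

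We could also lose the cell itself, since BP100 can disrupt membranes and a ruptured cell may lose its mCherry. That would have to remove a substantial share of the entered cells to move the ratio much. Nothing here indicates such damage, and it would be visible in our images as fewer red nuclei per field than with water. Cells that never expressed the reporter drop out of both numerator and denominator, so they don't distort the comparison.

We should therefore see TAT and nona-arginine giving similar percentages, each about twice that of BP100 above background. Purely as an illustration, 20% for BP100 would mean roughly 40% for the other two. Water should be near zero and GFP11 alone low. The absolute percentages may undercount cells that received very little peptide, but the pattern should be about 2:2:1.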